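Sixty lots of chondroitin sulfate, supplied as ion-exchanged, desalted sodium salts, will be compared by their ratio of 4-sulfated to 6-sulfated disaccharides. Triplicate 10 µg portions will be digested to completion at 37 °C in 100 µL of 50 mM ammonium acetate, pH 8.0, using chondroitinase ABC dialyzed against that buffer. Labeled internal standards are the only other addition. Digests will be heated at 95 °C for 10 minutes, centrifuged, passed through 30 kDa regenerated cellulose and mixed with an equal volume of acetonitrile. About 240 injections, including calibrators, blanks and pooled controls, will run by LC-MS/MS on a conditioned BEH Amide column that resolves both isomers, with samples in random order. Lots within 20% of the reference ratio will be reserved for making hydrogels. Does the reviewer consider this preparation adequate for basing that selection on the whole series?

Over 240 injections, anything nonvolatile in the digests has the opportunity to accumulate, shift retention and suppress ionization. There is little here to do so. Ammonium acetate is volatile and routinely used with amide columns, and dialysis removes the salts and small stabilizers supplied with the enzyme. Heating, centrifugation and the 30 kDa membrane remove the enzyme itself.

The chondroitin sulfate does bring its own sodium. Ten micrograms is about 20 nmol of disaccharide, carrying about 40 nmol of counterion, which comes to 0.2 mM after the acetonitrile is added. Ammonium exceeds that more than a hundredfold. Because every lot has been ion-exchanged and desalted, this small load should also be similar throughout, leaving little scope for lot-specific adduct formation or serious fouling.

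Selective loss of one isomer would matter more than a general loss of signal. Chondroitinase ABC cleaves the two forms at different rates, but complete digestion removes that bias. Ten minutes of heating near neutral pH should cause little desulfation, and the products, identical in mass and charge, are unlikely to be separated by a cellulose membrane with a cutoff some sixty times their mass. Both remain soluble in 50% acetonitrile at these concentrations. That solvent can broaden peaks on an amide column at large injection volumes, but the digests are concentrated enough for small injections, and the column resolves the isomers.

Some drift in response is still to be expected during so long a run. The labeled standards correct for it, the pooled controls reveal what remains, and random order keeps it from tracking particular lots. Residual error in a triplicate ratio should be well below the 20% window, although a lot lying almost on the boundary could fall either way, as with any cutoff.

No feature of the preparation is likely to distort the ratios or cause the series to deteriorate materially. It can be judged adequate with good confidence, and the selection should proceed without further cleanup.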